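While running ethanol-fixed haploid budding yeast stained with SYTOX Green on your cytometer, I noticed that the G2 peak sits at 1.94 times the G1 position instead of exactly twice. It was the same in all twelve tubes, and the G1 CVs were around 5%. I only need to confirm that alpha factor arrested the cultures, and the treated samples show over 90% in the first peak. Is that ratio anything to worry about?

No, a ratio of 1.94 is entirely normal, and your data support a good arrest. Measured G2/G1 ratios often fall a few percent short of two, because background fluorescence from mitochondrial DNA and residual RNA adds to both peaks, and neither dye binding nor detection is perfectly proportional. The same ratio in all twelve tubes indicates consistent staining and acquisition, and G1 CVs around 5% are fine for fixed budding yeast.

Having over 90% in the first peak is what you'd hope for after alpha factor, provided that peak lines up roughly with G1 in your untreated culture. It may sit slightly to the right, because arrested cells keep growing and carry more background signal. The few events left in the second peak are usually stuck pairs or cells that hadn't yet finished dividing.

For the analysis, set the G1 and G2 gates from the untreated sample and use the same singlet gating throughout, keeping the scatter gate wide enough to include the larger shmoos. If you fit a cell cycle model, let the ratio float or set it to 1.94, since forcing it to two can misassign some cells to S phase. Report the G1 percentage alongside an overlay of the treated and untreated histograms.

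If you'd like independent confirmation, a quick look at the leftover fixed cells should show mostly unbudded cells with mating projections. There is no need to restain, recalibrate or rerun anything, so go ahead with the experiment.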